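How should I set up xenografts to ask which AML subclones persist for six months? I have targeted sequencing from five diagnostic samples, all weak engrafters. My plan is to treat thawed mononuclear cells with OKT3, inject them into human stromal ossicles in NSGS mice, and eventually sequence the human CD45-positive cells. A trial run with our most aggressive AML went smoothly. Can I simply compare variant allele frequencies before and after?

You could report that subclones had vanished when you had mostly sequenced T cells. Brief OKT3 treatment can fail after injection into an ossicle, letting the patient's T cells dilute leukemic alleles and cause graft-versus-host disease months before your endpoint. Your trial run offers little reassurance, because vigorous AML seems to suppress or outcompete them.

Switch to the tail vein. Circulating AML colonizes established ossicles about as well and needs no irradiation. Once the ossicles are 4–8 weeks old, incubate cells with 1 µg OKT3 per million for 15–30 minutes, then inject 0.4–1.0 million per mouse without washing. If you must inject locally, physically remove T cells first.

At your endpoint, collect each ossicle separately from mouse marrow, sort CD3-negative blasts, and confirm the patient's mutations. Only then compare allele frequencies between the input and replicate mice.

This advice rests on few samples, and results vary between labs. Verify it by following weight and monthly blood CD3, treating 1% or more human T cells as expansion that needs closer welfare checks.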